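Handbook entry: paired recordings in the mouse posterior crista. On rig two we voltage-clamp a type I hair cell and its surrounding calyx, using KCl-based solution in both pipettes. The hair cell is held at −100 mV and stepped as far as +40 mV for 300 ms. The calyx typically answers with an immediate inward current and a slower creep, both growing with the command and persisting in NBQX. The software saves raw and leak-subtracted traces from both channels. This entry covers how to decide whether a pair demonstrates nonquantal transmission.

The hair cell pipette is full of K+ and sits right beside the calyx. If its seal fails, depolarizing commands can eject K+ onto the calyx, producing graded, time-locked, fast and slow currents without an intact hair cell. NBQX would spare these too. Check every block, giving steps 1 to 3 the most weight.

1. Open the raw hair cell current from the same sweeps, because leak subtraction hides the evidence. Divide holding voltage by holding current. Usable seals exceed roughly 100 MΩ, whereas 10 MΩ is nearly an open pipette.

2. Examine ±10 mV steps around −100 mV, where few channels are open. A membrane gives capacity transients. Without one, current rises as fast as the filter permits.

3. Plot current against offset-corrected voltage. Require nonlinear activation and tail currents, since a failed electrode gives a straight line through the origin. Size alone misleads because healthy cells can conduct almost as much.

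4. Compare calyx jumps at onset and offset. Symmetry indicates the artifact. Real responses build gradually, drop abruptly, and then decay in several phases.

5. Step the calyx by +10 mV and fit its slow relaxation. A time constant within about 10% of the evoked one supports the artifact.

6. Exclude failed sweeps, which show at most a response to applied K+. If the presynaptic record is missing, claim no transmission.

7. In intact pairs, correct voltages for series resistance and use end-of-step (ss) and immediate tail values to calculate G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Accumulating K+ should depolarize Erev as outward current grows.

8. In separate pairs, add 15 mM 4-aminopyridine and 30 mM TEA to the hair cell pipette. Both cells' evoked currents should nearly vanish if they depend on its K+ channels.

These cutoffs are guides from illustrative recordings, and K+ ejection is inferred. Compare early and late blocks, since partial failures can be subtle.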